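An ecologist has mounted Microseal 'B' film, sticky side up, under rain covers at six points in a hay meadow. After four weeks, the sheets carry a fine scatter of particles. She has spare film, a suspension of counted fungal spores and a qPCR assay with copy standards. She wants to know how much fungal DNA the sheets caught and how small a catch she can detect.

Most people would first wash the sheets in acetone or ethanol, dry the wash and extract that. Its yield is the catch multiplied by the fractions released, transferred, lysed and purified. Any factor near zero wipes out the product, and this route can indeed give no signal, although the failing step is unknown.

Lysing spores on the film removes the release and residue-transfer factors and avoids dissolving glue in those solvents. Because her adhesive withstands beating, the yield should approach that of pipetted spores.

She should therefore bend 3 × 1 cm cuttings into loose loops and give each a PowerSoil Pro bead tube and 800 µL of lysis buffer. Beating takes six 45-second cycles at 4.5 m/s, in two sets of three, with 15-second gaps and ice after each set. Kit purification ends in about 36 µL.

Inverting the calibration Cq = m × log10(copies) + b gives total copies = 10^((Cq − b)/m) × elution volume / template volume.

No firm detection limit is established. She should dry a tenfold spore series onto film overnight, extract it with blanks and no-film counterparts, and take the lowest load that consistently amplifies.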